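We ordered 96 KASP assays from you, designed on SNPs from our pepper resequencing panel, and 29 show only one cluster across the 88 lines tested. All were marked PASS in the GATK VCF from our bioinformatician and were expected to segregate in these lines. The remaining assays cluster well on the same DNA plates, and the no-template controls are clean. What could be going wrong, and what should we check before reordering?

My best bet is that many of the 29 are false SNPs caused by reads from repeated or duplicated sequence mapping to one place. Pepper is highly repetitive, and PASS only means that a site survived whichever filters were applied. With 67 assays working on the same plates, DNA and master mix are unlikely culprits.

First look at where each single cluster sits. One in the heterozygous position suggests that the primers amplify two slightly different copies. One on a homozygous axis means that the SNP is absent, one allele-specific primer has failed, or a second copy is swamping the signal. One beside the no-template controls means failed amplification, often from incorrect flanks or variants under a primer. If signal is merely weak, add three cycles and reread, repeating up to three times.

Next, ask your bioinformatician to compare the 29 with the 67. Collapsed copies typically show excess heterozygotes in inbred lines, high depth, skewed allele balance, reduced mapping quality and dense neighbouring SNPs. Also confirm that both homozygotes have convincing read support among these 88 lines, since the expected segregation could rest on thin or imputed calls. BLAST the submitted flanks against the reference and ideally a second pepper assembly, and check that they were extracted from the version used for calling. Agreement between the working assays and the VCF will exclude sample mix-ups.

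For five or six failures, Sanger sequence lines predicted to carry opposite alleles, using primers outside the assay. Identical clean sequences indicate a false call, double peaks in every line indicate paralogues, and the expected difference means that the assay needs redesigning, perhaps on the other strand.

Replace false or duplicated sites with nearby SNPs having unique flanks, MQ above about 50, normal depth, few heterozygotes and no other variants within about 50 bases. Send us the assay IDs, cluster plots and submitted sequences for review, and test a dozen replacements before ordering the rest.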